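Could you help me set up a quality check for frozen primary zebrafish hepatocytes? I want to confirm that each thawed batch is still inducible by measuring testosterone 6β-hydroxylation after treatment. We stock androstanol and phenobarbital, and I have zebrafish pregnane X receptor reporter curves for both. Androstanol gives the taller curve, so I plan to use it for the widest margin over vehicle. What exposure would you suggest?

Your preferred control is a steroid, which hepatocytes may clear faster than reporter cells do. That explanation is untested, but reporter curves predict effective concentrations better than maximal induction. Although fish lack the constitutive androstane receptor, millimolar phenobarbital can give roughly twice androstanol's activity. Evidence is limited, so compare both in your first batch. Expose cells for 48 hours across each compound's active reporter range, taking phenobarbital to about 3 mM and checking viability. Adopt whichever gives the higher hepatocyte plateau, which will probably be phenobarbital.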